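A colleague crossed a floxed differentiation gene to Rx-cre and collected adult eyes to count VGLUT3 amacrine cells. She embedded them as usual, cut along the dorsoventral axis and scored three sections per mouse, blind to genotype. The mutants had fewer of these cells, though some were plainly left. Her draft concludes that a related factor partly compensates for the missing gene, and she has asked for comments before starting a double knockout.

Partial losses like this readily arise when some progenitors escape Cre and go on to produce normal neurons. With Rx-cre, deletion can be complete nasally and mosaic in the dorsal and ventral retina that she sampled. For a cell-autonomous requirement, the measured loss approximates the true loss multiplied by the recombined fraction. Blind scoring cannot remove that dilution, so compensation is not yet established.

Before breeding anything, she should double-label spare slides for VGLUT3 and the targeted protein, first confirming that adult control cells of this type express it. Survivors that retain it simply kept the gene. Survivors without it would make compensation worth pursuing.

She should also repeat the count in eyes of known side, marked before removal. Wholemounts stained for the protein will show where deletion is complete, a necessary check since the nasal pattern has been described in just one colony. Assuming it holds, she should section nasotemporally near the optic nerve head, base her conclusion on nasal fields and position-matched controls, and tabulate temporal fields apart.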